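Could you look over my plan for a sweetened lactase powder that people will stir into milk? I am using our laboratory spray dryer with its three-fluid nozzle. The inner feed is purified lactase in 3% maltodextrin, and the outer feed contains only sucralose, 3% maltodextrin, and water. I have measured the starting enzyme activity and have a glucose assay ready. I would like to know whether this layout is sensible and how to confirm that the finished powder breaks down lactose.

Keep the lactase in the inner channel and run the layout you have planned. An enzyme in the core becomes a liability when the other feed carries its small substrate, as with alliinase and alliin. The substrate can then probably diffuse into the wet center and be consumed before the particle dries. Your small molecule is sucralose, and the lactose arrives only with the milk. There is no substrate supply in the droplet to use up, so you have no such reason to swap the feeds. Your job is the ordinary one of preserving activity.

1. Set aside a chilled sample of the enzyme feed, and record the solids in both feeds. These let you calculate the activity expected per gram of powder.
2. Stabilize the dryer on water. Reasonable starting settings are 2.5 mL/min per channel and a 120 °C inlet, adjusted to keep the outlet at 50 °C or below.
3. Switch to your feeds and watch the outlet temperature throughout. Collect the powder promptly so that it does not sit in a warm vessel.
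4. Measure residual moisture, then dissolve a weighed portion and assay it alongside the reserved feed at the same pH and temperature. Divide measured activity per gram of dry solids by expected activity to obtain retention.
5. Stir a known dose into milk and follow glucose release at the intended temperature of use. Include milk alone and powder in water as blanks, since maltodextrin can contribute some glucose.
6. If retention is poor, try a lower temperature or another carrier. Enzymes differ in their tolerance of drying, so let your own assay decide.
7. Pack the powder in sealed containers with desiccant, and repeat the activity assay during storage to establish its shelf life.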